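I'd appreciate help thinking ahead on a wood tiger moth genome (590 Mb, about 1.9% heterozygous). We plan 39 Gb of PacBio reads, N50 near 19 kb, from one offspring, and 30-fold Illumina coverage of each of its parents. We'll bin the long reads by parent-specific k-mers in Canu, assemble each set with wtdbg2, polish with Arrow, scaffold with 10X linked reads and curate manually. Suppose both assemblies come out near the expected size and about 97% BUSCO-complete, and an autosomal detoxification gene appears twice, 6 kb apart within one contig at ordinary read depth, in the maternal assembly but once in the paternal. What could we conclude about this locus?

The telling detail is that the copies lie only 6 kb apart in one contig, within reach of single reads when the N50 is 19 kb. Could wrongly binned paternal reads have supplied the second copy? At 1.9% heterozygosity, a 19 kb read crosses roughly 360 differences between the haplotypes, leaving ample parent-specific k-mers even after sequencing errors. Misassignment should therefore be rare.

Stray alleles also tend to form a separate, thinly covered contig. To produce your result, they would have to be joined in tandem through a junction that no real molecule contains, while supporting both copies at the ordinary depth of roughly 33-fold per haplotype. That is very unlikely.

You can reasonably conclude that this moth carries a real tandem duplication on its maternal chromosome and, given ordinary depth over the paternal copy, is heterozygous for copy number. Reads spanning the locus would document both structures nicely. Whether this arose by gain or loss, and whether it affects detoxification, are questions for comparative and functional work.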